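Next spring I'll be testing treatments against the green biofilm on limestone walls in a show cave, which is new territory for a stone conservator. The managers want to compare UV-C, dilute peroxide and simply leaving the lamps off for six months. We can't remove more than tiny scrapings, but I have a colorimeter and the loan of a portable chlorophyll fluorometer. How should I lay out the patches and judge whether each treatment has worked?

I'd use at least five blocks of similar greenness, dampness and lighting, each with well-separated 10 cm patches randomly assigned to UV-C, peroxide, darkness or no treatment. Ventilated opaque covers can simulate darkness while neighbouring patches stay lit. Trial doses inconspicuously first, starting around 3 to 5% peroxide and 10 kJ/m² UV-C, shielding people and fauna.

Measure beforehand, after a day and a week, then monthly for a year, including after uncovering. A positioning template keeps readings comparable. After 20 minutes of darkness, record F0 (rough biomass) at fixed distance and settings, Fv/Fm and L*a*b*. Add a rapid light curve, if your fluorometer allows, to measure photosynthetic electron transport.

Success means F0 staying near bare-stone values, with greenness fading and no damage to bare test spots. Fv/Fm alone misleads, since a few survivors can score well, and it may persist through long darkness without measurable transport. Even cells without transport may only be dormant, so regrowth under normal lighting should decide the winner.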